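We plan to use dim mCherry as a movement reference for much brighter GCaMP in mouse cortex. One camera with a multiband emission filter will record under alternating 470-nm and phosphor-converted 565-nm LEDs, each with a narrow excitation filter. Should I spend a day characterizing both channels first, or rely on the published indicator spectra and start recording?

Most people would worry about red spilling into green, but your mCherry is too dim to add much. Look instead at the reference, whose detector can also see the thing being corrected. Light from an unintended source gets booked to whichever channel catches it. In parasite drug screens, some mainly green-fluorescing flavonols add signal that is mistaken for red-labelled survivors, probably through their own glow.

If GCaMP enters your reference, correcting for movement could remove real activity too.

So take the day. Your 565-nm LED also emits near 425 nm, and that light can cross its filter and excite GCaMP, by an amount you must measure. Add a 450-nm longpass to that excitation path and image a GCaMP-only specimen with and without it. Any drop beyond normal transmission loss indicates leakage. Keep the filter fitted whenever red frames serve as a reference.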